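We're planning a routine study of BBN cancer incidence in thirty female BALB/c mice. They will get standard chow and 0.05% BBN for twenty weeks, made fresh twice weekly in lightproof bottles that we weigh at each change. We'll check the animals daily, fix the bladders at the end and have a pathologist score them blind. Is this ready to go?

Most people would ask whether the dose will really reach the mice, but your fresh solutions and weighed bottles cover that. My concern is that an exposure of the entire animal is being judged in one place, on one date. Those choices are inherited from a standard host. Change the strain or sex and the disease may develop in tissue nobody keeps, or kill before anyone looks.

Your bladder harvest suits C57BL/6 males. With BALB/c females, you would probably report a low cancer rate and a troubling number of toxic deaths, and be wrong about both.

On this regimen, some 85–90% of evaluable BALB/c females have urothelial carcinoma in the renal pelvis or ureter by weeks 17–20, while under 20% have it in the bladder. Early losses are common, and invasive upper tract disease is their likeliest cause. The reason for this distribution is unknown, and the rates come from a single institution, so confirm them in a pilot.

Before starting, move the endpoint to around week 17 and add weight, hunching and hematuria records from the first month. Hold the diet constant, because a purified, alanine-free diet can suppress upper tract tumors while bladder cancer still occurs. Collect both kidneys, both complete ureters and the bladder from every mouse, including early deaths, and section them regardless of appearance. Report each site separately, with bounds that count any unexamined deaths first as negative and then as positive.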